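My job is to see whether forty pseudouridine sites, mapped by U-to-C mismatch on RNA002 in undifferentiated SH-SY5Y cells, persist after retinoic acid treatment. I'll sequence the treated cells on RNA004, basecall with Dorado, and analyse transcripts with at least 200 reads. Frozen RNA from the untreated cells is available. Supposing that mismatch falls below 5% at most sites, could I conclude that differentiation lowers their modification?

I might worry that the transcripts will simply be switched off, but the 200-read minimum means I'll only be judging ones that are well represented.

More troubling is that the detector changes along with the treatment, and my readout is one of the old detector's faults. A fault can disappear through better engineering, and the disappearance looks exactly like loss of whatever used to provoke it.

RNA002 tends to call pseudouridine as C, whereas RNA004 can give just a few percent mismatch at a completely modified position. So I could get this result with no biological change, and would be crediting retinoic acid with the effect of a new kit. The conclusion wouldn't follow. Not every lab sees the same behaviour, so I'll check several of my contexts using synthetic RNAs with and without the modification.

I need to run the frozen untreated RNA on RNA004 too, along with unmodified in vitro transcripts, all under one model and one set of thresholds. Low mismatch won't count against a site, and C calls won't count for it. With variants removed, I'll divide Dorado's modified reads by all reference-matching reads classified as modified or canonical, then subtract the unmodified rate for the corresponding 9-mer. For sites reaching 20% in untreated cells, a replicated fall in that value would suggest real loss. I'll claim high confidence only where chemical mapping in both states agrees.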